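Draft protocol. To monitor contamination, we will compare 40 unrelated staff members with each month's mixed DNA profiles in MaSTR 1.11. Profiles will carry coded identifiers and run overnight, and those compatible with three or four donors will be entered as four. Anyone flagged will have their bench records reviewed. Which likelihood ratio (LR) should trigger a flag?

Comments. The number of components is being set by rule. A model must distribute the data among however many it is given, so a wrong number can manufacture relationships. Brain scans divided into too few networks probably acquire false connections because separate signals get lumped together.

Here the risk is one component too many. MaSTR's Simple ("sub-source") LR then tends to exceed 1 for non-contributors, probably because they can change position from locus to locus. Using it could flag most of the staff and bury real contamination.

1. Flag on the Overall LR, confirming its definition in your installation. Although labelled "sub-sub-source", it addresses contribution by averaging whole-profile LRs across positions, and should leave uninvolved staff below or near 1.
2. Run ambiguous profiles with both three and four contributors.
3. Set the threshold using many simulated non-contributors under each model. At most about one in 1,000 should reach an LR of 1,000.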